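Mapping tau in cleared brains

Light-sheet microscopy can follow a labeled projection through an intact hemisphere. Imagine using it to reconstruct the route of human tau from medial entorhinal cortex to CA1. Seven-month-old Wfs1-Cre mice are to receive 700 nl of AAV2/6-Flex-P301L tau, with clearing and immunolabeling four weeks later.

The route you reconstruct depends on injection depth, because Wfs1-Cre is not enough to keep tau from the dentate gyrus. With the needle at AP −4.85 and ML +3.45 mm from bregma, lowering it to DV −3.7 produces dentate labeling and fainter CA1 signal. Stopping at −3.3 labels CA1 strongly and leaves the dentate largely free, though subiculum, cortex and thalamus will also contain tau. Image a few brains injected at each depth first, including a reporter. When they confirm the CA1 preference, prepare the full series at −3.3.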